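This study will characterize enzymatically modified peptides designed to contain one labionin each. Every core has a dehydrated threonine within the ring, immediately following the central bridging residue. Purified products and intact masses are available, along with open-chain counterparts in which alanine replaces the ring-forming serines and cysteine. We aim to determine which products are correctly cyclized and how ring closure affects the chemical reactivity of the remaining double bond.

The dehydrobutyrine (Dhb) adjoins labionin's quaternary carbon, a position that looks shielded but can be strongly activated toward thiols, probably through ring distortion. Scoring every thiol adduct as residual dehydroalanine could therefore reject correct products.

We will assign cyclization independently, requiring no iodoacetamide adduct, suppressed fragmentation within the rings, and identification of labionin by LC-MS after hydrolysis and derivatization. Histidines that could add to Dhb will be protected or replaced. The threonine will be retained, and its dehydration will be confirmed in each linear control.

Peptides at about 10 µM will receive 10 mM β-mercaptoethanol in 20 mM Tris, pH 8.0, at 37 °C. We will quantify the +78.01 Da product after one and five hours as f = adduct/(adduct + unreacted), assuming similar ionization, and compare k = −ln(1 − f)/t between times.

We provisionally expect most cyclized material to react by five hours and linear controls to remain essentially unlabeled. A single accumulating adduct will not disqualify verified labionin. Because support is limited to one scaffold, each pair will be measured directly.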